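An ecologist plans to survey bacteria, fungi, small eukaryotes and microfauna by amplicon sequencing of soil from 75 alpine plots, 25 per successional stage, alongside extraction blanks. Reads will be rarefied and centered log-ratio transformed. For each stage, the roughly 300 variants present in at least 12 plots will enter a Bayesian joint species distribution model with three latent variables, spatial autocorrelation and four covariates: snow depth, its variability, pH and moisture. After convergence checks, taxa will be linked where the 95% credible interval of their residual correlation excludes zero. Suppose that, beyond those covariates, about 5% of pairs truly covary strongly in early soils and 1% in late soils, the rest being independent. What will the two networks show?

The early network should be clearly denser than the late one, reflecting the real difference in residual covariation. Both will miss some true associations and include some false ones, so the ratio of links need not be exactly five to one.

Three hundred variants give 44,850 pairs, of which about 2,240 truly covary in early soils and 450 in late soils. With only 25 plots, it is natural to ask whether chance links would swamp these. If each pair were tested separately at the 5% level, each network would gain roughly 2,200 false links, and the fivefold contrast would shrink to less than twofold.

This model, however, does not estimate each correlation separately. All residual correlations come from the taxa's loadings on three shared latent variables, with priors that ordinarily pull those loadings towards zero. For a pair's interval to exclude zero, both taxa generally need well-determined loadings on a common axis. Two independent taxa that happen to resemble each other will rarely meet that requirement, because the axes are shaped mainly by patterns that many taxa share. With 25 plots, their loadings will usually stay uncertain and their correlation interval will span zero. An occasional unrelated taxon will track a real axis by chance and acquire links to that group, but this should produce far fewer errors than separate tests would.

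Groups of strongly covarying taxa, by contrast, are what latent variables detect best. Both stages also have the same number of plots, similar numbers of taxa and the same linking rule, so there is little reason for chance to favour the late network enough to erase the gap.

The ecologist should therefore find more links per taxon and higher connectance in early soils, and a sparser network in late soils.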